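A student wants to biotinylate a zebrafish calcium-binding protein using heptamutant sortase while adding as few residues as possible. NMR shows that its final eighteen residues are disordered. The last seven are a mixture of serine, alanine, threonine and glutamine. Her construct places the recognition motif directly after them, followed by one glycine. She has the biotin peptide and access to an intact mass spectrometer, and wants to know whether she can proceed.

**1. What would a hasty verdict of "redesign it with a spacer" get wrong?**

It would add foreign residues without an identified need. A spacer is advisable when aspartates and glutamates cluster immediately before the motif, because they can slow ligation even in a flexible tail. One may also be needed when a folded domain crowds the motif.

**2. Which feature decides this case?**

The five or so residues preceding the motif include no acidic ones, and they lie at the end of a long disordered stretch. She should go ahead with the direct fusion, keeping the usual glycine after the motif.

**3. How should she confirm that labeling works?**

She should run an ordinary room-temperature pilot with her biotin peptide at its intended concentration, taking samples half-hourly for four hours. Conversion is the deconvoluted product area divided by the summed areas of product, substrate and any hydrolyzed protein, with solvent adducts assigned to their parents. She can stop at the plateau and compare calcium binding with that of the native protein.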